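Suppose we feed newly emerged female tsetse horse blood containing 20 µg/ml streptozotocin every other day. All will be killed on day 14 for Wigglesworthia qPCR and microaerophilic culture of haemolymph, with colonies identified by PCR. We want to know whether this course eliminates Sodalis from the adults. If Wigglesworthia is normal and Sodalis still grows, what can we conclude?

Best answer: A treatment that spares an essential partner can look harmless while damaging the host by another route. At 2.5–20 µg/ml this drug shrivels tsetse ovaries, probably directly, and deposition ceases after one cycle although Wigglesworthia holds steady. Anyone wanting cleared offspring should feed 0.5 µg/ml continuously instead.

For that damage to mislead you, however, your answer would have to depend on the flies' breeding or health. Yours are killed on day 14, and you ask only whether live Sodalis remains. Their ovaries may well atrophy, but that cannot make dead bacteria grow. Run the course as planned, and if Sodalis colonies appear, conclude that it failed to clear those adults.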